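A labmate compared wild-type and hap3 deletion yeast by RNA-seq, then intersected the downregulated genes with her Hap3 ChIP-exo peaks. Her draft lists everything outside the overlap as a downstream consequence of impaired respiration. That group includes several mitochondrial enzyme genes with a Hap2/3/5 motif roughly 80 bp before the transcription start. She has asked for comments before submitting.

Move the genes with proximal motifs into a category called "candidate direct." Expect ChIP-exo to overlook roughly a third of this complex's occupied sites, especially near transcription starts, possibly because initiation machinery obstructs capture.

Rescan all responsive promoters, including just downstream of the start, and reserve "likely indirect" for those lacking both motif and peak. Independent ChIP data may rescue many candidates, although being missed twice does not make a site empty. For the rest, use CPD-seq to seek UV damage patterns that differ between cells and naked DNA and disappear upon HAP3 deletion. That establishes occupancy, while motif mutation tests regulation.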